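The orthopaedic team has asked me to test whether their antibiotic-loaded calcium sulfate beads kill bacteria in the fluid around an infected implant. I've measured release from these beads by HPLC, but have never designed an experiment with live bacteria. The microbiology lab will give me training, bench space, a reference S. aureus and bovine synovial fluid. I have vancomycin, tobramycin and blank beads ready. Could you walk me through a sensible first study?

I'd start with a time-kill study comparing vancomycin beads, tobramycin beads, blank beads and no beads, plus uninoculated fluid as a sterility control. First measure your strain's minimum inhibitory concentrations and check that it survives in the fluid. If it declines, try 50% fluid in Mueller-Hinton broth.

Infected joint fluid can contain microscopic aggregates or visible clumps, which tolerate antibiotics, so let these form before dosing. Shake 2 ml of fluid containing about 10^5 colony-forming units (CFU)/ml at 37°C and 200 rpm. Expect 5 to 30 µm aggregates at about 6 hours and visible clumps by about 9. Timing varies between labs and can be much faster, so pilot yours by microscopy. Test both sizes, since killing may differ, alongside freshly inoculated fluid at matched counts.

Add one weighed bead per tube and keep shaking. Use separate tubes for 0, 6, 24 and 48 hours after dosing, and repeat on three days with fresh cultures. Plate tenfold dilutions on tryptic soy agar and count after 24 to 48 hours. A 3-log fall from the count at dosing is considered bactericidal.

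Two things can mimic killing. Antibiotic carried onto the agar suppresses growth, so pellet and wash the cells twice, saving the first supernatant to filter for HPLC. Each clump also gives only one colony, so disperse with bath sonication and trypsin or proteinase K before diluting. Check recovery on untreated samples, and report empty plates as below your detection limit.

A closed tube is a best case because the drug accumulates. If the beads work, follow up with daily fluid exchange to mimic clearance, then with biofilm on metal coupons, which is also hard to kill.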